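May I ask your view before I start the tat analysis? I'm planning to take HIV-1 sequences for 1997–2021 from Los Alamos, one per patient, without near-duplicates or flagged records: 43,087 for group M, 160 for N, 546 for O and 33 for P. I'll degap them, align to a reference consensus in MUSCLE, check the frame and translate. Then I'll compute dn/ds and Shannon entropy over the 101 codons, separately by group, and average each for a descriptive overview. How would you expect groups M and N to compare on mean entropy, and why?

My first expectation is that M will have clearly higher mean entropy. It has diversified into many subtypes and recombinants across millions of infections, while N is a rare, closely related cluster largely confined to Cameroon.

Could 43,087 sequences against 160 create that gap by itself? Small samples miss rare residues, but those contribute little entropy. With three to five residues at a site and 160 independent sequences, the downward bias is roughly 0.01 to 0.02 bits, against subtype variation that should contribute tenths of a bit.

I do doubt that those 160 are independent, though, because only around twenty group N infections are known. Your 33 for P are similarly suspicious, with only two known cases. Check the patient identifiers, since repeat sampling would make N's estimate less precise than it looks. Even with fifteen people, however, the bias would be roughly 0.1 to 0.2 bits at variable sites and less on average.

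So I still expect M to exceed N, mainly reflecting its broader diversification rather than weaker constraint on Tat.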